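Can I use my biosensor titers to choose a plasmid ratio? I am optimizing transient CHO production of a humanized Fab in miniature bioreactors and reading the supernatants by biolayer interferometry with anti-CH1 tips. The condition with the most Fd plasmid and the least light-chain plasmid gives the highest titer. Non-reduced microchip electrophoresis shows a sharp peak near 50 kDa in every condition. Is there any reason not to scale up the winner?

**Best answer:** Yes, your winner may not be making the most Fab. The tips report CH1 regardless of its partner. Although BiP usually keeps lone Fd inside the cell, some humanized sequences are secreted as covalent Fd–Fd dimers, and limiting the light chain encourages this. Such dimers would add to your titer and migrate near 50 kDa. Adding SEC-MALS or a thermal melt would not settle it.

Purify a little from each condition on CH1 resin and get non-reduced intact LC-MS. Check for Fd–light, Fd–Fd and light–light at their sequence masses, minus 2 Da per disulfide and with modifications included. Where you find just Fab and Fd dimer, separate the reduced chains and measure the calibrated Fd:light molar ratio, R. The share that is dimer equals (R−1)/(R+1). Rank your conditions by the Fab that remains after subtracting it.

An Fd-only culture will show whether your sequence is prone to this. If it is, shift toward excess light-chain plasmid, then verify mass and antigen binding before scaling up.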